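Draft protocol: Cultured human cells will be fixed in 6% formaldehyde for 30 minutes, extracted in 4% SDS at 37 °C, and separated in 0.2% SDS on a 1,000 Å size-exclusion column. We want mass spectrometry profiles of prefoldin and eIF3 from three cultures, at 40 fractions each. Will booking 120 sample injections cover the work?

Comments: Heat can reverse formaldehyde links, but your 37 °C extraction is mild enough.

You are also measuring assemblies after a treatment that dismantles them. Wherever members are inadequately tied together, this makes them seem naturally separate. It probably explains why Complex I and the small mitoribosomal subunit, both exposed to the mitochondrial matrix, run largely as monomers after this fixation. Success therefore has to be established for each compartment.

Your only targets, however, are prefoldin and eIF3, cytosolic complexes known to survive these conditions. No additional native series is needed.

1. Book the 120 injections, plus routine blanks.
2. Calibrate the column in 0.2% SDS.
3. Fractionate as drafted, then reverse the crosslinks at 95 °C.
4. Compare peak positions and subunit profiles across the three cultures.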